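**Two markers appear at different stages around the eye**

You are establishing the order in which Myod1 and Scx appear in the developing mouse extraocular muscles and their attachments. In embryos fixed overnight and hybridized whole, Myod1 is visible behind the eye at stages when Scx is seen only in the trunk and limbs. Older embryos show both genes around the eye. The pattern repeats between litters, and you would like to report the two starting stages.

The only proof that the Scx assay works in the young embryos comes from outside the face. Weak expression in dense facial mesenchyme can escape a whole mount even while other tissues stain well, producing a reproducible but false order. A face that stays blank with additional probe is equally inconclusive.

**Remedy:** Date both genes by hybridization chain reaction (HCR) on fresh-frozen sections. Changing the preparation matters most.

1. Dissect promptly in cold, RNase-free PBS and stage by morphology. Include every stage previously scored negative.
2. Embed the heads in OCT without fixation, freeze at once on dry ice, and keep at −80°C.
3. Collect serial 12–20 µm sections through the entire orbit on charged slides, so that no small domain is skipped.
4. Fix the slides for about 15 minutes in cold 4% paraformaldehyde.
5. Give them five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Start without protease.
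6. Prehybridize at 37°C for 10–30 minutes and apply both probe sets at 4–16 nM. Complete your standard HCR hybridization, washes, and amplification. Tune the concentration by signal over background in the youngest positive orbit.
7. Image at constant confocal settings, with Scx in a low-autofluorescence channel.
8. Accept signal that exceeds adjacent no-probe controls in several embryos, and move to younger stages until the region is negative.

**Reporting:** State the earliest detection and the preparation. Write "at or before" if your youngest stage is positive, and leave the order unresolved if the genes first appear together. Confirm tendon identity by position and further markers, since other early cells also express Scx.

**Caution:** The supporting evidence is qualitative and limited to Scx in the jaw, and poor probe access is an unproven explanation. Check the orbit yourself by comparing both preparations at the same stage.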